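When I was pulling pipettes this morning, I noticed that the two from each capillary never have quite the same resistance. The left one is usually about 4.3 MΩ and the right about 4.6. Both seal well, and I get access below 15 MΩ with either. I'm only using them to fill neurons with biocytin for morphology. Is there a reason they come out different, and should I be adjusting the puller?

That difference is normal, and I'd leave the puller alone. A gap of 0.3 MΩ is about 7%, which won't matter for biocytin fills when both pipettes seal well and give access below 15 MΩ.

The two halves never get quite the same treatment. The filament's shape or position, and the cooling air jet if your puller has one, is always slightly asymmetric, so one side consistently ends up with a marginally longer taper or smaller opening. Trying to even that out is more likely to cost you a good program than to improve your fills.

Use them interchangeably. Fill quality depends much more on having enough biocytin (0.2 to 0.5% is usual), allowing about 15 to 20 minutes for diffusion, or longer for distant axons, and withdrawing slowly so that the membrane reseals and the soma stays behind.

The puller only deserves a look if the gap grows to around 1 MΩ or one side stops sealing, in which case check that the filament is undistorted and the glass is centred in it.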